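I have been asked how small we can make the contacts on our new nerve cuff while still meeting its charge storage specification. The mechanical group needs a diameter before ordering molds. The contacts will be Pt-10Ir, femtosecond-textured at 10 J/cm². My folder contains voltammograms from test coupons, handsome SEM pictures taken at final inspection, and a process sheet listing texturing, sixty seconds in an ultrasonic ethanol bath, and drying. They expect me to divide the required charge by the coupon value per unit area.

I should remeasure on fresh coupons cleaned with a CO₂-snow jet before quoting a diameter. That brief bath can strip 5–10 µm fragments of useful texture, and final pictures alone would never tell me. If the coupon value is depressed, I will specify needlessly large contacts. Using uncleaned coupons risks the opposite error, because their loose nanoparticles store charge and then detach.

Snow should give similar stability with less damage, though I must allow for losses up to 2–4 µm. I will aim it about 30° to the stage and find the lightest spray that clears the particles, imaging identical spots beforehand and afterward. Separate coupons will be sprayed during lasing, with transmitted energy measured.

At least three coupons per condition, including uncleaned ones, get 45 cycles in phosphate-buffered saline at 50 mV/s between −0.6 and 0.8 V against Ag/AgCl. For surfaces that stay stable in SEM, I will calculate ∫|I|dt per cycle per geometric area. Required charge divided by the best value gives minimum area, before design margin. Implanted durability needs its own testing.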